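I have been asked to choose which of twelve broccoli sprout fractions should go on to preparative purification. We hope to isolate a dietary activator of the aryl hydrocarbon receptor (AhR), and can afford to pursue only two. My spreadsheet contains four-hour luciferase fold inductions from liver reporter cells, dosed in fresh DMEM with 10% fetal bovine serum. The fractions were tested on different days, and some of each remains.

These numbers come from dividing treated wells by controls that the medium may already have stimulated. DMEM, even shielded from light, can lift AhR signals a few hundredfold, while bovine serum erratically removes anywhere from a third to nearly all. My shortlist could simply reflect testing dates.

I will retest all twelve together for four hours in phosphate-buffered saline and in pure adult human serum, in triplicate, dividing by matched vehicle within each fluid. Winners can swap between fluids, so I will favor fractions active in both before committing to purification.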